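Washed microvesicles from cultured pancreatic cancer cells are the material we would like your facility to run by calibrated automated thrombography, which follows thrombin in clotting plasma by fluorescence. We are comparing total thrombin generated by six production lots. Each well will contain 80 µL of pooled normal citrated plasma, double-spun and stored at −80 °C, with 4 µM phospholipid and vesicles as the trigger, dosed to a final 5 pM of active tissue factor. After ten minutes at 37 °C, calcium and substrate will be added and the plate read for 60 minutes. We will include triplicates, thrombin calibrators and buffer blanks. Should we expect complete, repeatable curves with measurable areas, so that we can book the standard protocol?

The trigger is 5 pM tissue factor with 4 µM phospholipid, which is the usual condition for this assay, so what could change when it arrives on vesicles? I wonder first about the ten minutes of warming. Citrate leaves some free calcium, in the tens of micromolar, and clotting has strong positive feedback. Could thrombin form before reading starts? The vitamin K-dependent factors need several hundred micromolar calcium or more to bind membranes properly, and that shortfall handicaps both factor X activation and prothrombinase. Antithrombin meanwhile removes stray enzyme. The standard reagent sits through the same incubation at the same activity, so I see no reason for premature clotting.

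Could something left after washing matter? Vesicles bring their own phosphatidylserine and possibly polyphosphate or nucleic acids that promote contact activation. That route is slow, however, and 5 pM tissue factor should launch the burst within a few minutes, well ahead of it. Extra lipid might raise the peak somewhat, but the added phospholipid already supplies most of the surface needed. The few platelet fragments surviving a double spin are minor for the same reason. They might eventually help a buffer blank clot, which would not compromise the triggered wells.

What if some of the tissue factor is hidden and becomes exposed during handling? The dose is set by activity, so a modest drift might turn 5 pM into 5.5 or 6. That would shorten the lag slightly. The area depends mainly on available prothrombin and its inhibitors, which the shared plasma holds constant, so lots may well give similar totals.

Will the curves finish? Normal plasma at this dose generally returns to baseline within about half an hour, leaving ample time. The calibrators correct for substrate consumption and optical quenching, and the software subtracts the persistent signal from thrombin bound to alpha-2-macroglobulin.

I am confident that complete, repeatable curves with measurable areas are the right expectation. Book the standard protocol as planned.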